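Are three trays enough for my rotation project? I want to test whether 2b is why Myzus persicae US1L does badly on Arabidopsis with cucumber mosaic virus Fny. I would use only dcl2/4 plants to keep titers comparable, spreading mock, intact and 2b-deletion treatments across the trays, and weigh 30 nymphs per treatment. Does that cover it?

Grow Col-0 alongside the mutant with all three treatments, verify titers, and measure feeding and recovery as well as weight. Your balance will show poor growth with both viruses in dcl2/4, concealing that only the deletion virus puts aphids off feeding the way normal infection does.

Electrical penetration graphs will reveal phloem ingestion, and moving nymphs to healthy Col-0 will reveal recovery, each relative to same-genotype mocks. Make intact virus in Col-0 your benchmark. If the deletion matches it on both counts in dcl2/4, conclude that deterrence there does not require 2b.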